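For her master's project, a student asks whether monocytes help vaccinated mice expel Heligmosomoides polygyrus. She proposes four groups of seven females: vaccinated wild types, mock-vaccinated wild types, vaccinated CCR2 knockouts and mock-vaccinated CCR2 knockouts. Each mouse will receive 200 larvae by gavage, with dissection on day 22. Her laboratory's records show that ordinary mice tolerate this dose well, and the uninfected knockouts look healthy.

Most people would wait for the final counts and test for a genotype-by-vaccine interaction.

Question 1. Why might that fail here?

Answer. It requires all four groups to last until dissection. The larvae mature inside the intestinal wall and tear back out at about days 7–9. Mock-vaccinated knockouts can die with gut bleeding at this stage, and the whole group may be lost. Vaccinated knockouts can be expected to live and eliminate their worms. Tolerance of the dose in ordinary mice therefore offers little reassurance.

Question 2. What should she arrange before starting?

Answer. She should run a small pilot in unvaccinated knockouts, since the risk rests on little evidence and could vary with colony, gut flora and dose. She needs agreed humane endpoints, close checks of weight, pallor, posture and faecal blood on days 6–10, and a post-mortem search for bleeding in every casualty.

If the pilot produces deaths, she should take the vulnerable group and matched comparators on days 5–6. Those samples show establishment and recruitment. They cannot show expulsion, because vaccination has yet to lower larval numbers. Giving all groups fewer larvae might also work, but requires its own pilot.

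Question 3. How can she answer her question with only three groups?

Answer. She should specify in advance the burden difference between vaccinated knockouts and vaccinated wild types, with a confidence interval. Mock-vaccinated wild types show that the challenge took and supply the declared denominator in protection = 1 − (vaccinated mean / control mean). Survival belongs beside the counts. A lost group is unavailable, since zero would imply clearance, and a handful of survivors may be unrepresentative.

She must also verify monocyte reduction in the intestine and exclude live worms hidden in its wall. Almost no worms in either vaccinated group would then mean that clearance can proceed without CCR2, leaving a role for other macrophages open.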